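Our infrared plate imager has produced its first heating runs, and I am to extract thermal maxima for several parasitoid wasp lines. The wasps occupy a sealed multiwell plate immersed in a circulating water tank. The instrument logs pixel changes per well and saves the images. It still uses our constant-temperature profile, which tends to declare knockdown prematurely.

Ordinarily I would take each well's last above-threshold signal, but one bubble after coma could set that endpoint. With a constant-temperature threshold in warming water, such artifacts probably outweigh overlooked twitches, so our usual early bias may turn into overestimation. That is untested on this imager. I'll ramp a plate of dead wasps, reset the threshold from it, and score some wells from every line visually. Automated minus visual time, multiplied by ramp rate, gives the error in degrees. Until I know it, these maxima are only comparative.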